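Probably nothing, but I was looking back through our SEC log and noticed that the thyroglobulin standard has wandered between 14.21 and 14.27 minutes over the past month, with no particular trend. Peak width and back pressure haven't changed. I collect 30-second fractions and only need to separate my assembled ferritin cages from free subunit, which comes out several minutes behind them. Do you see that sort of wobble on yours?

That much wobble is normal for SEC, and nothing needs fixing. The whole range is 0.06 minutes, or under four seconds, which is about 0.4% of the retention time and an eighth of one fraction. Small changes in room temperature, pump delivery and buffer batch easily account for it.

With free subunit eluting several minutes behind the cages, it has no bearing on your separation. At most, a little material at the edge of the peak will land in the neighbouring tube, so keep your current collection windows and pool by the UV trace.

I'd only look again if the standard began drifting steadily in one direction, the peak broadened or the pressure climbed. Your log shows none of those, so carry on as you are.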